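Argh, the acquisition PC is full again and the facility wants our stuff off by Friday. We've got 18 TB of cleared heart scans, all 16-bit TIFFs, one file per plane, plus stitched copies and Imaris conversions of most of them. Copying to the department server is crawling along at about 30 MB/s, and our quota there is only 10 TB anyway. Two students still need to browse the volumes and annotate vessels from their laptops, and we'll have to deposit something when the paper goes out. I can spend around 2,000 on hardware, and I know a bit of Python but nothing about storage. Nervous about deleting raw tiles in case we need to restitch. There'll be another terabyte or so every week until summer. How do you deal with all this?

Buy external hard drives today and copy directly from the acquisition PC. Moving 18 TB over your network would take a week, whereas USB 3 should take two days or so. Keep the raw tiles, since everything else can be regenerated.

1. Get four drives of about 20 TB, usually 350 to 450 each, choosing CMR models because SMR drives slow down on long writes. Use them as two duplicate pairs.
2. Copy raw tiles, metadata, stitching settings and existing annotations first, then the rest. On Windows, use robocopy with /E /MT:4 /R:2 /W:5 and a log. Start the second copy alongside if the source keeps up.
3. Delete originals only once you have two copies verified by checksum, and store them in different buildings. Verification can take another day or two, so ask now for the weekend as a margin.
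4. After Friday, compress the raw data losslessly. Python's tifffile can write one BigTIFF per tile stack with zlib, often roughly halving the size. Check that the pixels read back identically. Fewer, larger files also transfer faster.
5. Keep one viewing copy per heart on the server, and drop the stitched TIFFs once it's checked. Your Imaris files are already multiresolution and open in Fiji's BigDataViewer. Give each student a 1 TB portable SSD for crops or downsampled volumes to annotate in Labkit or napari. Binning by two on each axis makes them eight times smaller, but check that the smallest vessels survive.
6. Plan to deposit in the BioImage Archive, which is free, ideally as OME-Zarr. Contact them early about the size, and start a spreadsheet of samples, voxel sizes and file locations now.

Compress and duplicate new scans weekly, and the second pair should last at least 20 weeks. Ask IT about institutional tape storage too, which could replace your second copy. A NAS is better for shared browsing, but with a separate backup it would probably exceed your budget.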